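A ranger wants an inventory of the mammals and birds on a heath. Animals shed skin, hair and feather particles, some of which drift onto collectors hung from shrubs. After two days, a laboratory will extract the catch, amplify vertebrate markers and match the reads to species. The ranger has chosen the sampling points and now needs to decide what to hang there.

A species appears in the reads only if its DNA is caught, extracted and amplified. Therefore, with each probability conditional on the preceding steps,

P(detection) ≈ P(capture) × P(recovery) × P(clean amplification).

Stickiness targets the first factor but can sacrifice the others. Adhesive plate seals give stubborn off-target bands, and paraffin may hinder recovery or PCR. Recovery also depends on the kit, so choose both together: hang dry sterile cotton gauze and extract with DNeasy Blood & Tissue. Substituting paraffin or another kit may cost half the taxa. Evidence is thin, so compare equal-sized collectors locally.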